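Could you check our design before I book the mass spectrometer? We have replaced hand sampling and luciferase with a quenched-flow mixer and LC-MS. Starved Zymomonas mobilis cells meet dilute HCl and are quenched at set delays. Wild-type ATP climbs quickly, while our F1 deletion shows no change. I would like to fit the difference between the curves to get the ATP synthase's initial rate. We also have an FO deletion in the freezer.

Thaw the FO deletion and add a glucose syringe before fitting anything. Your difference curve assumes that the F1 mutant's other ATP sources still work. After starvation, that mutant can lose substrate-level phosphorylation too, so it could stay flat whatever drives the wild-type rise. Faster mixing cannot resolve this.

Divide one starved batch of each of the three strains among acid, buffer and glucose runs, with glucose at 5 mM after mixing. Include delays long enough for wild type to respond clearly to sugar. Express ATP per biomass, then take each run's change from time zero minus the change in the buffer run.

Read the glucose curves first, and drop any mutant that falls well short of wild type from the subtraction. For one that keeps up, fit the wild-type acid response minus its acid response, and call the rate provisional. The FO deletion may handle glucose normally and still gain ATP in acid. Report that gain as unexplained, since your original fit would have credited it to the synthase. If both mutants fail on glucose, give no synthase rate.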